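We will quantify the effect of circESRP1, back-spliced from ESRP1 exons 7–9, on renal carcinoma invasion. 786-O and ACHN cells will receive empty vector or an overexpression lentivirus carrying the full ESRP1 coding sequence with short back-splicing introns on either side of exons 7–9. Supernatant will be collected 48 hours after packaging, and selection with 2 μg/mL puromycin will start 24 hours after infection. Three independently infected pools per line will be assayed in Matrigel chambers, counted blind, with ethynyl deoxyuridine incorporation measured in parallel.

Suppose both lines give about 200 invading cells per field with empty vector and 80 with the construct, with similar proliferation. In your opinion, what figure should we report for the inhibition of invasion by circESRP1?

Let's begin with what the chamber measures. It counts cells that cross Matrigel, responding to anything the construct changes. Going from 200 to 80 is a 60% reduction, and similar proliferation makes slower growth an unlikely explanation. What we need to know is which product of the construct is responsible.

If we draw the insert, we have the entire ESRP1 coding sequence with two introns around exons 7–9. Back-splicing gives our circle, but ordinary forward splicing removes those introns and gives an mRNA for full-length ESRP1 protein. Forward splicing usually competes very well, so we should expect substantial protein. ESRP1 drives epithelial splicing of CD44, FGFR2 and ENAH, among others, and can restrain invasion by itself. In fairly mesenchymal renal carcinoma cells, it could plausibly account for the whole reduction.

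Packaging adds a second problem. The lentiviral genome is an RNA made in the producer cell nucleus, so if our cassette is in the sense orientation, its introns can be removed before packaging. Those proviruses would carry plain ESRP1 cDNA, unable to make the intended circle, and would still survive puromycin. Even intact proviruses would make the protein.

Now suppose the circle did nothing at all. We could still see 200 versus 80, in both lines and every pool, with unchanged proliferation. Empty vector cannot separate these explanations.

So we should report no figure for circESRP1. We can say that the construct reduced invasion by about 60%, with ESRP1 protein a likely contributor. To measure the circle's effect, we should express only exons 7–9 between the back-splicing introns, in a format that preserves them, and compare it with a matched circularisation-defective control. We would confirm an RNase R-resistant junction and unchanged ESRP1 protein. Meanwhile, an ESRP1 immunoblot and junction-specific knockdown in the existing pools would show whether the protein is raised and whether the effect needs the circle.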